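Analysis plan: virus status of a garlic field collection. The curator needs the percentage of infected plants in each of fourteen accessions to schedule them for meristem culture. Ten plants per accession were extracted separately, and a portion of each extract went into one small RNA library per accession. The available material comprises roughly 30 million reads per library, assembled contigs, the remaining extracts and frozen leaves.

Sequencing will identify candidates, and individual RT-PCR will supply the percentages. A mostly or wholly infected accession can yield almost no viral small RNA, because yield reflects silencing as well as virus abundance. We will therefore derive no detection limit from strongly positive accessions.

Candidates will include viruses assembled from any library and those previously reported locally. All libraries will be mapped against all candidates.

All fourteen pools will undergo RT-PCR for each candidate, whatever their read counts. We will check primers against our assemblies, run positive and negative controls, sequence products and re-extract unexpected positives. Each pool that amplifies will then have its ten plants assayed separately.

The primary outcome will be positive plants divided by plants tested, per virus and accession, with an exact 95% binomial interval. Pools that do not amplify will be reported as negative by pooled RT-PCR. Accessions lacking RT-PCR will be listed as undetermined and left unranked.

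The evidence for sequencing misses is limited and may not carry over to garlic, so we will tabulate agreement between the assays.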